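The protein LC3B runs faster on a gel once it is attached to lipid. In purified reactions, however, a soluble intermediate can run at the same place and inflate the estimate. Omitting the attaching enzyme exposes it, because the intermediate still forms. Generally, a signal that survives without the product's maker has another source.

**Worked case**

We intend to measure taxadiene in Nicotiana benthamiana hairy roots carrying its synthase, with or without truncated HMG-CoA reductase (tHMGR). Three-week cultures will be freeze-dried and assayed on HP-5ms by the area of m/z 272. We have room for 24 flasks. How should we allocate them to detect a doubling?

The calculation assumes that one position holds one substance. When a treatment adds a second, replication only makes the wrong answer more precise. Taxadiene corresponds to lipid-bound LC3B, the synthase to the attaching enzyme, and any overlapping root metabolite to the intermediate. A doubling could therefore be false.

In this plant's leaves, HMGR and especially tHMGR raise a native compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Roots may do likewise and need checking. Begin with six flasks each of empty vector, synthase, tHMGR and both. Scan m/z 30–300, seeking the extra ions 218, 203, 175 and 147 in tHMGR-only roots. If they appear, separate the peaks chromatographically. Do not just subtract that control, since the synthase might alter the compound's abundance. Set final replicate numbers from the variance of the resolved taxadiene peak.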